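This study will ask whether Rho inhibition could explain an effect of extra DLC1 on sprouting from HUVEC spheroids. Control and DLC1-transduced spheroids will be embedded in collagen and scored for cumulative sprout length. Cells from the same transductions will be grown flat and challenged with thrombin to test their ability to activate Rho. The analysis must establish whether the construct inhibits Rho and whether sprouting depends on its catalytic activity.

The primary Rho endpoint will be basal recruitment of the sensor dT-2xrGBD in expressing cells, measured by total internal reflection fluorescence (TIRF). A whole-culture pull-down will be secondary, since it continues to report RhoA activation in HUVECs whose basal response to thrombin is blocked by excess DLC1.

Control, wild-type and GAP-dead R677E groups will carry minimal sensor. Acquisition will run at six frames per minute for 3 minutes before and 12 minutes after addition. We will track footprints and compare fold change over each cell's baseline at 2 minutes, checking against vehicle and an inert membrane marker.

Cultures with many dim or negative cells will be sorted before both assays are run at matching times. We will claim basal specificity only if TIRF alone detects inhibition and confocal images show preserved recruitment elsewhere.

The thrombin test does not measure Rho within sprouts, so R677E spheroids will also be scored. We will pursue a Rho-based explanation if wild-type DLC1 both blocks recruitment and alters sprouting while R677E does neither, even with an unchanged blot.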